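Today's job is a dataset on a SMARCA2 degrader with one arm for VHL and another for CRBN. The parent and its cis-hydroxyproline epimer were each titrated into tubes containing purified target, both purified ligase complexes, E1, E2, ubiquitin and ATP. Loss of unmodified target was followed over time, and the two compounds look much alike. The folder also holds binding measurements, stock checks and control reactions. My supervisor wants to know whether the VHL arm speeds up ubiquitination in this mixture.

Can I take the epimer comparison at face value? It goes wrong in living cells, where an epimer may enter or accumulate better than its parent and make up through CRBN for what it lost through VHL. These reactions contain purified proteins in a tube. There is no membrane to cross and no compartment to accumulate in, so the ligases see what was pipetted. The ordinary comparison is appropriate, and I will go ahead with it.

First, I will confirm from the stock checks that both compounds are pure, correctly quantified and soluble across the titration.

Second, I will check in the binding data that the epimer has lost VHL binding while retaining the parent's affinity for CRBN and SMARCA2.

Third, I will go through the controls. Vehicle and no-ATP reactions should leave the target essentially unmodified. Each ligase should work with its own single-ligase reference degrader, since a dead VHL preparation would also make the curves agree.

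Fourth, I will normalize unmodified target to time zero and take the initial rate at each concentration from the early, linear points. Late endpoints could look alike simply because both reactions have finished.

Fifth, I will plot rate against concentration, leaving out the high doses where the hook effect pulls it down. From each plot I will take the maximal rate and the concentration giving half of it, with uncertainty from the replicates.

Finally, I will compare the compounds directly. If the parent is faster or works at a lower concentration, that difference is the benefit of its VHL arm. If they agree within error, as they appear to, I will report that the VHL arm gives no detectable increase in ubiquitination at these ligase concentrations. That answers the question about this mixture, and I have no reason to request knockout lines or uptake measurements.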